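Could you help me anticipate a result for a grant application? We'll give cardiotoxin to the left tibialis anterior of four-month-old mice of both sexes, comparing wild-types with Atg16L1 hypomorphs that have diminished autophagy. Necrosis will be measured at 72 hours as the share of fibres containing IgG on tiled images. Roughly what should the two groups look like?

Your prediction depends on a marker meaning the same thing in a changed tissue. Labels that seem exclusive in one setting often turn out to be shared in another, so the target population looks bigger than it is. Beads sold for isolating astrocytes, for instance, also bring myelin-lineage cells out of juvenile mouse brain, probably because some display the same surface protein.

For you, the bystanders are fibres that become permeable without dying. Wild-type staining should stay around the lesion, while mutant staining may cover most of the section. Calling all of it necrosis could overstate mutant death by tens of percentage points.

Those outlying fibres can even internalise dystrophin and still apparently survive, although the evidence is limited and nobody knows the mechanism. Propose two counts. Necrotic fibres are IgG-positive, usually small or irregular, and surrounded or invaded by infiltrating cells. Leaky fibres are positive but normally sized and shaped, with peripheral nuclei and no infiltrate. Budget for day 6 mice as well, when surviving regions should be IgG-negative and full-sized, with peripheral nuclei and dystrophin at the sarcolemma.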